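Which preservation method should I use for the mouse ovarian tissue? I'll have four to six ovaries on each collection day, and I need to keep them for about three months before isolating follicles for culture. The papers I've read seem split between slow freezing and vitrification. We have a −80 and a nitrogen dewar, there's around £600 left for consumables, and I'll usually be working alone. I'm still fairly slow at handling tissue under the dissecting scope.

Slow freezing suits you better. Vitrification works well, but overrunning its short exposures damages follicles, which is a real risk while you're working slowly and alone.

1. Trim and halve the ovaries, holding them in cold L-15 until all are ready.
2. Equilibrate for 20 to 30 minutes on ice in L-15 with 1.5 M DMSO, 0.1 M sucrose and 10% FBS.
3. Freeze overnight at −80°C in a Mr. Frosty, which fits your budget, then transfer to nitrogen. If you can borrow a programmable freezer, seeding at −7°C and cooling at 0.3°C per minute is more reproducible.
4. Thaw at 37°C and dilute out the DMSO in three five-minute steps.

Passive containers vary, so before committing, log a dummy vial's temperature and add insulation if it cools much faster than 1°C per minute. Then compare follicle growth from fresh and frozen spare ovaries over your full culture period, since next-day survival can hide damage. If growth is poor, practise vitrification, one piece at a time.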